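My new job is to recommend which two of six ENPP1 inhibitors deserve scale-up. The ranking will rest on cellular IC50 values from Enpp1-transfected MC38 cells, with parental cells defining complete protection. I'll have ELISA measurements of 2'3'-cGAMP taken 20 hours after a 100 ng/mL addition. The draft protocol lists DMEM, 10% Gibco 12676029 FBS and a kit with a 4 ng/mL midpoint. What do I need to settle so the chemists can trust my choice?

That catalog number matters, because in this charcoal-stripped serum cGAMP survives overnight on parental MC38, while active ENPP1 removes it. My upper plateau should therefore sit near input. Diluting for heavy serum losses could clip that plateau and distort the IC50s.

I'll compare starting and 20-hour concentrations in cell-free, compound-free replicates, with and without serum. Provided neither drops beyond scatter, I'll use our lot without any background inhibitor. I'll try parental and fully blocked wells at 1:25, add lighter dilutions elsewhere, and rank the compounds using only in-range readings.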